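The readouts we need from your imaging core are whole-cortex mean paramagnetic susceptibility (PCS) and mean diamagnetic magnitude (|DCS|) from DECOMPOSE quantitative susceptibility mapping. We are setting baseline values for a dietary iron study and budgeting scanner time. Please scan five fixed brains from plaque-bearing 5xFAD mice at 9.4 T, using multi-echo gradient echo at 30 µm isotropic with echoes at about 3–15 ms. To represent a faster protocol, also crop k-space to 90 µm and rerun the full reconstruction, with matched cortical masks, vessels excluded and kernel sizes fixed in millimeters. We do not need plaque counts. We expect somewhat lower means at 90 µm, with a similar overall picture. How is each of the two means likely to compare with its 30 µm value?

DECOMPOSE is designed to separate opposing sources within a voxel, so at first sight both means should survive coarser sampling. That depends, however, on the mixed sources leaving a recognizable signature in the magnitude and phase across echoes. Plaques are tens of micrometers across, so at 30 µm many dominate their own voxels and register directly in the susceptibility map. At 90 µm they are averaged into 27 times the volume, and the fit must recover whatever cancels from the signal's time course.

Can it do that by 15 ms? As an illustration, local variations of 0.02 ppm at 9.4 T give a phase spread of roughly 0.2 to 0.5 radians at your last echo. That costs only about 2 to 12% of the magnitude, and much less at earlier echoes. With so faint a signature, the fit could put the contrast in the wrong component as well as lose it, so the issue is where an unresolved plaque's signal ends up. Plaques are mainly diamagnetic, and blurring their fields removes the clearest evidence for that sign, which should reduce |DCS|. The leftover decay could be assigned to baseline relaxation or to either susceptibility pool. Some might land in PCS, although nobody should take that as an established mechanism.

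No estimate of phase spread will tell me the net outcome. For that I need the experimental evidence in fixed amyloid-model cortex, which is limited but points one way: going from about 30 to 90 µm tends to raise mean PCS while lowering mean |DCS|.

Those opposite movements are what I would expect in your five brains. Skipping plaque counts does not spare you, because the bias reaches the whole-cortex means and resembles the very iron increase you hope to study. Let's do both reconstructions and tabulate the change in each component per animal, which will expose it at no extra scanning cost. Budget for a single resolution throughout, since a 30 µm baseline cannot serve as the reference for 90 µm scans.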